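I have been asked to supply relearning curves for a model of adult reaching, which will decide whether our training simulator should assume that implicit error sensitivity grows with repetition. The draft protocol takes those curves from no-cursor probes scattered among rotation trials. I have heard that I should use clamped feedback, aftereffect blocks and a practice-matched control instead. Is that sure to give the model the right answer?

For recalibration I can rely on clamps, though they won't remove residual adaptation and could miss savings in another implicit process. Probes are the worse input. They can climb faster during relearning while the aftereffect shrinks, and although only borderline, after-the-fact evidence supports that, I won't build rising sensitivity into a simulator on their word. Washout feedback also suppresses adaptation, which the model would misattribute to repetition. I'll collect two clamp exposures, each ending in an aftereffect block, and fit recalibration sensitivity against first-time learners given equal normal-feedback practice.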